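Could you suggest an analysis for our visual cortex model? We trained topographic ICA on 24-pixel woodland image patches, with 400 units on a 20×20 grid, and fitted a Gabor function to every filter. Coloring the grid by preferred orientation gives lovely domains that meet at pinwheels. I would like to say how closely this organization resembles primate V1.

First, redraw the map with each well-fitted unit at its receptive-field center in the image patch, colored cyclically by orientation and unsmoothed. A grid represents cortex only if it is smoothly retinotopic. Topographic ICA is retinotopic only locally, so distant clusters can stack conflicting orientations on one image location. Expect your domains to dissolve into salt-and-pepper.

Next, test whether similar orientations cluster in this new map more than they do when you shuffle orientations among the fixed centers. Compare pinwheels and spacing with V1 only if that clustering is present.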